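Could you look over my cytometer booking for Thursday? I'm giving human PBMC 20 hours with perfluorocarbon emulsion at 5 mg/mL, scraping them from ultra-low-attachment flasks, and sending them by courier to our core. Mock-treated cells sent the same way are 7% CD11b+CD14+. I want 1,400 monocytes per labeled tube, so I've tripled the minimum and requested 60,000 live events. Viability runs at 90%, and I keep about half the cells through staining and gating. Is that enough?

I would request 400,000 live events. After this labeling, monocytes may appear at only 5–12% of their mock-treated frequency, despite your flasks and healthy cells. Your booking could give you just 200–500 of them.

The safer calculation is 1,400 / (0.07 × 0.05) = 400,000. Dividing by 0.90 and 0.50 means staining about 900,000 cells per tube. Ask the core to stop when the monocyte gate reaches 1,400.

Treat Thursday as a pilot, because that 0.05 has little data behind it. Send labeled and mock cultures from several donors with the same courier, then plan future runs slightly below your worst labeled-to-mock ratio.

Please also make monocyte recovery its own quality check by comparing absolute yields. Look at the scraped flasks, rinse them with cold EDTA, and stain whatever comes off. Add CD33 and HLA-DR to your panel as well. Monocytes in the rinse point to sticking, whereas normal numbers with faint CD14 point to marker loss. The cause is unsettled, and I can't offer a validated harvesting fix.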